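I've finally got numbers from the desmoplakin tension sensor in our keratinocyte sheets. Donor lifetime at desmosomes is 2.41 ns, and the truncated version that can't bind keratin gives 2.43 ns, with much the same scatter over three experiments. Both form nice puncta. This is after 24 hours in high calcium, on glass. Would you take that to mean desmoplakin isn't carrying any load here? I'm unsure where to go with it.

Yes, I'd read that as no detectable load at rest. Tension should lengthen the lifetime, and your 20 ps difference is tiny and runs the other way. Desmoplakin is generally largely unloaded until cells are pulled, though weak forces or a small loaded fraction could go unseen.

Next, I'd grow both constructs on coated silicone and image the same junctions before and during a 20 to 30% stretch, promptly because load may relax. Pulling beside a junction with a micropipette also works. A rise in the sensor alone would make your resting result convincing. Compare the spread too, since uneven loading may barely shift the mean.

If nothing moves, check that keratin reaches the puncta and that a donor-only construct reads clearly longer, confirming FRET. Then try 48 to 72 hours in calcium or a lower-force module.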